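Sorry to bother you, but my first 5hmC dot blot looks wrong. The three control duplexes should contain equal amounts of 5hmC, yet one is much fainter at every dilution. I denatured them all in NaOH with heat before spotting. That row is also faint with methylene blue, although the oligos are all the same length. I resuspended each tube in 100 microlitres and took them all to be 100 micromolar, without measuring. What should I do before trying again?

Measure the concentrations of all three stocks, because the faint one is probably just more dilute. Methylene blue stains DNA regardless of 5hmC, so a row that is faint both ways points to less DNA on the membrane. Adding 100 microlitres only gives 100 micromolar if the tube contains 10 nanomoles, and delivered yields often differ severalfold, even at the same synthesis scale.

Look up the yield on each tube or specification sheet. In your volume, the micromolar concentration is ten times the number of nanomoles, so 4 nanomoles gives 40 micromolar. Then warm the tubes to room temperature, vortex and spin down, in case some material never dissolved. Read the A260 of a roughly 1:20 dilution against the same buffer, and calculate concentration using the supplier's extinction coefficient. If you annealed the duplexes yourself, check the individual strands too, and reanneal at equal molarity if they were mismatched.

Bring all three to the same measured concentration and make fresh twofold dilutions in low-binding tubes. Denature as before, spot equal volumes of 1 to 2 microlitres on positively charged nylon, then dry and UV crosslink. Spot a duplicate strip and stain it with methylene blue first, so you know the loading matches before spending antibody.

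If the concentrations match but that row still stains weakly, spot it in a different position to check for uneven wetting or binding. Should the weakness follow the sample, run all three on a 15 to 20% native polyacrylamide gel, and ask for a replacement if that duplex is smeared or short. Most likely, though, correcting the concentration is all you'll need.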